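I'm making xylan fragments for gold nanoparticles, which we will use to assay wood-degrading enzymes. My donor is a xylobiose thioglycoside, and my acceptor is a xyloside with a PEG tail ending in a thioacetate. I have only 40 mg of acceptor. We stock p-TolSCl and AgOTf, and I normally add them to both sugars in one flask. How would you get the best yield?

Keep the acceptor out until the donor has consumed the promoter. Otherwise the promoter probably attacks your thioacetate too, and you may get almost nothing. Treat the donor alone in dry dichloromethane at −78 °C with AgOTf (3 equivalents), then p-TolSCl (1.0 equivalent, never more). Once the color clears and TLC shows no donor, add acceptor (0.9 equivalent) and warm to −20 °C over an hour. Yields near 70% are possible, but precedent is limited, so test a few milligrams and verify the product's mass and surviving thioester.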